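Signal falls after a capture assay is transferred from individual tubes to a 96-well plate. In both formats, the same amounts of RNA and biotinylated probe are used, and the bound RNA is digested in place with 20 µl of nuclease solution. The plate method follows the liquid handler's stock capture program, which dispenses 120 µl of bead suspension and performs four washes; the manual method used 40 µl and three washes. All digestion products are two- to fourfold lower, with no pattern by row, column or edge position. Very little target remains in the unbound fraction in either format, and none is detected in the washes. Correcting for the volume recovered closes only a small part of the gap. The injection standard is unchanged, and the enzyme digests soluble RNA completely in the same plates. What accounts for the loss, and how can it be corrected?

The likeliest cause is the threefold increase in beads, since surplus beads in a small digest can cost most of the signal. Capture was already nearly complete with 40 µl, so the extra beads only add surface and retained liquid to a 20 µl digest. Your controls place the loss at digestion or product recovery, and digestion of soluble RNA doesn't show that the enzyme works equally well on beads.

The mechanism is uncertain, but the extra beads could act in three ways. Most likely, 20 µl no longer resuspends the pellet properly, or the surface adsorbs the nuclease, leaving bound RNA undigested. Next, the larger pellet may carry over enough wash buffer to inhibit the enzyme. Finally, released products may stick to the beads, although that would usually affect some products more than others. The fourth wash is unlikely to matter because the washes contain no target.

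Change the program to 40 µl of the same bead stock and three washes. Remove the last wash thoroughly without letting the beads dry, add nuclease off the magnet, and check that the pellet disperses and stays suspended. If the handler can't dispense 40 µl reliably, dilute the beads threefold in binding buffer and keep the 120 µl step. You need only enough bead capacity to cover the probe, so if you later want more signal, try more input RNA first.

To confirm, run 40 and 120 µl of beads in both tubes and plate, in triplicate with three washes. The loss should follow bead amount. Heat-elute the spent beads and check for target by gel or northern, since leftover RNA indicates incomplete digestion. Separately, incubate a finished soluble digest with each amount of washed beads, where a drop indicates product adsorption. If the plate remains low at 40 µl, improve mixing and check for beads lost during aspiration.

If you must keep more beads, make the last wash digestion buffer and use 60 µl of nuclease solution, then pool the digest with a bead rinse and concentrate it. Otherwise, fall back on eluting the RNA and digesting it in solution, provided your analytes tolerate the elution.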